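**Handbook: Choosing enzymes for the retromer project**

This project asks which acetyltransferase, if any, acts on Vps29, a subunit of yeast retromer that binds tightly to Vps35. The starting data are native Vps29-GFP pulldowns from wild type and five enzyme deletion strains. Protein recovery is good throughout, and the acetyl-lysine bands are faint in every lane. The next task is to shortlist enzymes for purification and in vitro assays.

A shortlist drawn from these blots could discard the right enzyme. A terminal tag can suppress its protein's acetylation, leaving little signal for any deletion to remove.

1. Rebuild the panel with Vps29 untagged and the tag on Vps35. This matters most, because the partner delivers the target with its natural ends. A smaller tag on Vps29 might still interfere.
2. Purify under native conditions, and silver-stain part of each eluate to verify that Vps29 is recovered and runs clear of other proteins.
3. Confirm that its band disappears in a VPS29 deletion, so that you score the correct protein.
4. Probe the remainder with two independent acetyl-lysine antibodies, since their site preferences differ.
5. Divide each acetyl signal by the Vps29 recovered, so that low yield is not mistaken for lost modification. Shortlist deletions that reproducibly lower this ratio.
6. Run wild-type Vps29-GFP alongside. The evidence for tag suppression comes from one protein, the septin Shs1, so only this comparison will tell you whether the old panel is usable.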